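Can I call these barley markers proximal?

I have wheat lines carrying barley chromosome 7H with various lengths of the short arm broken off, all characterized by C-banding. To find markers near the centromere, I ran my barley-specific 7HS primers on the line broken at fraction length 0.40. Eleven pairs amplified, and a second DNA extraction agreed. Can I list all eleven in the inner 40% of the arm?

First run them on at least two independent lines with more distal breaks, one just beyond 0.40. Call a marker proximal only if all are positive, since those lines should contain everything yours does. A broken chromosome can carry a reattached distal fragment invisible to banding, and it will amplify from every extraction. If the longer arms lack a marker, retest it, suspect such a fragment, and place it using those other lines. Let the combined marker patterns determine each line's content and the breakpoint order, because published fraction lengths can mislead on both.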